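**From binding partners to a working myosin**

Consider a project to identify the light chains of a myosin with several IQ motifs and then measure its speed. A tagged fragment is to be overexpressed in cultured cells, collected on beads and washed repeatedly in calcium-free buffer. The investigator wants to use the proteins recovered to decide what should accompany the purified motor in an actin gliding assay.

Keep calmodulin under consideration even if it is not enriched. With truncated human myosin-19, heavily washed EGTA pulldowns enrich RLC12B but not calmodulin, yet full gliding speed in EGTA requires added calmodulin. That motor should be assayed in EGTA with 4 µM calmodulin and no extra RLC12B, which would slow it.

Why does the pulldown miss it? Probably calmodulin binds weakly and is washed off, although the overexpressed motor may simply carry little from the outset. The decision is the same under either explanation.

The pattern is not established for other myosins, so test yours. First run pulldowns in 1 mM EGTA and in 1 mM calcium, each against a construct without IQ motifs, and accept candidates from either. Then, most importantly, compare gliding of a single preparation in EGTA with and without added calmodulin, starting at 4 µM and adjusting as needed. If it glides well and equally fast both ways, omitting the supplement is reasonable. If movement becomes faster and more uniform, include calmodulin regardless of what the beads recovered.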